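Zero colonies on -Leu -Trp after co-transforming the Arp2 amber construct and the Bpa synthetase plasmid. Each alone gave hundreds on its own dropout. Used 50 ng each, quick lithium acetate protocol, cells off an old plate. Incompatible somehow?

Incompatibility is unlikely. Co-transformation is far less efficient than single transformation, so hundreds of singles can easily mean zero doubles with little DNA and old cells.

The surest fix is to grow a synthetase transformant in its dropout medium, transform in the Arp2 plasmid, and plate on -Leu -Trp. To co-transform instead, use fresh log-phase cells, 0.5 to 1 µg of each plasmid, freshly boiled carrier DNA and a 40 minute heat shock at 42°C. Plate everything and allow three to four days. Bpa isn't needed yet if wild-type ARP2 is present.

If that fails, streak a known Leu+ Trp+ strain to check the plates, and try empty vector in place of Arp2. Colonies with only the empty vector would suggest toxicity, so lower Arp2 expression.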